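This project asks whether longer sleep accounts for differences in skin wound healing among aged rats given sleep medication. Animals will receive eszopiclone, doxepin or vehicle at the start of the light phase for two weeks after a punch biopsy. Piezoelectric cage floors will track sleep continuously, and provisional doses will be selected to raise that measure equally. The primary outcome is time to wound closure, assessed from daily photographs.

**Rationale.** Equal piezo gains will not be taken as proof of equal sleep. The floors respond to immobility and steady respiration, so they may count sedated wakefulness as sleep, especially under doxepin. An error that varies by drug survives both control subtraction and larger samples. The evidence for this comes from limited mouse recordings, so we will measure its size in our rats.

**Validation.** Before the main experiment, a subset will undergo concurrent EEG/EMG and piezo recording under vehicle and both drugs, at the planned doses and time of day. Treatment order will be balanced, with washout between treatments.

**Scoring.** Blinded scorers will tabulate wake, NREM and REM for each hour, and light and dark phases will be summarized separately. Extra piezo sleep in the dark, when rats are normally active, will be flagged as possible sedation. Similar daily curves will not waive validation.

**Estimation.** For each treatment and phase, we will calculate:

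Bias = piezo sleep − EEG sleep.

True gain = piezo gain − (drug bias − vehicle bias).

**Acceptance of doses.** The deciding comparison is eszopiclone against doxepin on EEG total and NREM sleep. Both 95% confidence intervals must lie within a margin that we set, for this project, at one quarter of the intended sleep gain in either direction. A nonsignificant difference with a wide interval will not qualify. If the criterion is missed, we will adjust doses using EEG and repeat the comparison.

**Interpretation.** If the match is confirmed and closure times differ, we will conclude that duration alone does not account for the difference, while noting that sleep depth may vary. If it remains unconfirmed, we will state that healing differed despite similar piezo estimates. We will then list additional true sleep, different sleep architecture and actions unrelated to sleep as unresolved explanations.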